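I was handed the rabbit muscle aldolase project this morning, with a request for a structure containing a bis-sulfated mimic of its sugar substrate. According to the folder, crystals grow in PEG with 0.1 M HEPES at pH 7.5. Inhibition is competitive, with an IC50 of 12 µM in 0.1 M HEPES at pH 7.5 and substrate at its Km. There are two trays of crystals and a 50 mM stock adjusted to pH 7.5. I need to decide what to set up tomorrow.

My first question with such a charged compound is whether it binds under the conditions in the drop. Sulfated mimics can lose around a hundredfold in potency over a few pH units, even where the true substrate still binds. If the assay had been run far from the growth pH, I would measure that dependence before touching a crystal.

Here, though, the assay and the trays share both buffer and pH. I already have the number that matters, and moving the crystals to another pH would risk their diffraction for no useful gain.

With substrate at Km, Ki = IC50/(1 + [S]/Km) comes to 6 µM. At 3 mM ligand, [L]/([L] + Ki) is about 0.998. That is optimistic because crystal packing can interfere, but it leaves plenty of margin.

Tomorrow I'll do a standard soak with 3 mM compound in mother liquor, starting at 20 minutes. I'll include the same concentration in the cryoprotectant so that it stays bound. Once I have data, I'll check that omit density covers the sugar and both sulfates before modelling anything.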